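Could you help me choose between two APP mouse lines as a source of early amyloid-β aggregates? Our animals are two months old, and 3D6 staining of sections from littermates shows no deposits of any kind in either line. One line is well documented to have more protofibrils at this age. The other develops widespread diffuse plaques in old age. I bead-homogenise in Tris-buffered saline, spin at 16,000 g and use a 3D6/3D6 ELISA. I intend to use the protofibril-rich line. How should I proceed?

Go ahead with the protofibril-rich line. I would question that choice if your tissue contained abundant diffuse plaques. Homogenisation appears to disperse those into fragments that survive a 16,000 g spin, so a line with few small oligomers can unexpectedly give the strongest signal.

Your sections show no deposits, however, and 3D6 detects diffuse plaques well. There is no plaque reservoir for the beads to release. What the second line develops in old age has no bearing on an extract made at two months, so the documented protofibril levels are a reasonable guide.

Homogenise at 1:5 in Tris-buffered saline with your usual protease inhibitors, spin for one hour at 16,000 g and 4 °C, and collect the supernatant. Run a dilution series beside extract from a non-transgenic littermate, since signals from young animals may be modest. Multiply the supernatant volume by the dilution factor that gives your target signal to work out how many brains you need. Then aliquot and freeze as usual. You do not need an ultracentrifuge comparison to make this choice.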